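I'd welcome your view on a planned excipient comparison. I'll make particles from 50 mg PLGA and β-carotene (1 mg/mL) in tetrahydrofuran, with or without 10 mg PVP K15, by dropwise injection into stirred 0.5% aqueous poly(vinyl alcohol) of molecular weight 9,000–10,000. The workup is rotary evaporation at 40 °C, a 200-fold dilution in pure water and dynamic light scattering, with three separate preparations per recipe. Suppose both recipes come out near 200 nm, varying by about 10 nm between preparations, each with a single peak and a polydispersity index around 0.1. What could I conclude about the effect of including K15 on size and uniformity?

The informative detail is the polydispersity index of about 0.1, with a single peak, in both recipes. Light scattering gives a hydrodynamic diameter weighted strongly towards large objects, so aggregates could in principle inflate your sizes. That same sensitivity makes your result reassuring, because appreciable aggregation would normally raise the index, add a second peak or make the preparations disagree.

A hydrated polymer coat also counts towards the diameter, but to hide a real change in the core, K15 would have to add a thick layer that happened to offset it. It is a short polymer of roughly 10 kDa, with coils only a few nanometres across, and both recipes share the same short PVA. Any difference in coating should fall within your preparation scatter. After dilution, the PVA is only about 0.0025%, so its effect on viscosity is negligible.

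You could conclude that adding 10 mg K15 to 50 mg PLGA has no detectable effect on hydrodynamic size or uniformity under these conditions, and that both recipes reproducibly give narrowly distributed particles of about 200 nm. With three preparations each and a standard deviation near 10 nm, the 95% confidence interval on the difference is roughly ±23 nm, so a shift much beyond 10–12% is unlikely, although a smaller one could go unnoticed. Report the Z-average and polydispersity index as means and standard deviations across preparations, along with that interval.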